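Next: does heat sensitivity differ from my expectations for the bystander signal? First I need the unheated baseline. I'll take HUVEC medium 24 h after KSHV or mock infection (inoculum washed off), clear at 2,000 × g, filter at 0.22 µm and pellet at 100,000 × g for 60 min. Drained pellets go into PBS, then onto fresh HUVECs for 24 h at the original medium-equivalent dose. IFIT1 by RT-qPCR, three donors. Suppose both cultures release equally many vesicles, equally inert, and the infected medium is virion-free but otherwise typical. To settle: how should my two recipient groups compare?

If the vesicles are inert and there are no virions, I need something else that both induces IFIT1 and survives my preparation. The obvious candidate is type I interferon from the infected cells. Washing removes the inoculum, but anything secreted over the next 24 hours accumulates. The 2,000 × g spin removes cells and large debris, and interferon largely passes the filter. At about 20 kDa, though, it barely sediments in an hour at 100,000 × g, so I pour nearly all of it away. Free cGAMP and other small molecules go with it.

Could the liquid left on an unwashed pellet be enough? If draining leaves roughly 20 to 50 µL from 10 to 30 mL, I carry over about 0.1 to 0.5%. Dosing at the original medium equivalent preserves that several-hundredfold dilution. IFIT1 is sensitive, but to deliver even 1 IU/mL I would need hundreds of IU/mL in the starting medium. KSHV dampens interferon induction, so I doubt a typical culture gets there.

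I also wonder about non-vesicular material from dying cells, such as chromatin or protein aggregates carrying nucleic acid. Some could pass the filter and pellet. It would then have to enter the recipients and reach their sensors, which it does inefficiently without a delivery agent. With little lysis expected at 24 hours in a mostly latent infection, and no enrichment of the dose, that seems unlikely to separate the groups.

So I expect the two recipient groups to have about the same IFIT1, near the untreated level, with an infected-to-mock ratio close to one within each donor. Any soluble bystander activity will be in the supernatant I discarded. Under these assumptions the pellet offers no induction for heat to abolish, so I would save that supernatant and test it for the heat comparison.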